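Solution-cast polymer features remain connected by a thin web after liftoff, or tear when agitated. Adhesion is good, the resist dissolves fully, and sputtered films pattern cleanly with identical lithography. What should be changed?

Change the order, so that you coat the polymer first and etch it afterwards. A cast solution can coat the resist sidewalls and dry into a continuous sheet, whereas your sputtered films leave a break or weak point. Dissolving the resist therefore leaves a polymer bridge that must tear.

1. Cast the polymer on the bare substrate and dry or cure it.
2. Pattern resist over the areas to keep, reversing the mask polarity or resist tone. Start with two to three times the polymer thickness, since both will etch.
3. Etch in oxygen plasma, timing clearance on a spare piece and adding about 20%.
4. Strip in a solvent that leaves the polymer intact.

Test the resist, developer and stripper on a blanket film first. If they damage it, etch through a shadow mask or print the polymer directly. Silicones need a fluorine-containing etch gas.

To keep liftoff, dilute the polymer and try much thicker resist. The wet coating is far thicker than the dry film, and deep wells help features separate as it dries. For submicron Nafion, start with 15 to 20 µm, roughly a hundred times the film. Other polymers may differ, so test your smallest features on a spare piece.

If a web remains, etch briefly in oxygen before stripping to remove the thinner polymer on the resist shoulders, allowing for some loss from the features. Undercut alone may fail because liquid fills it. A cleaved cross section will show whether the bridge is thin enough to etch away. Stronger sonication will only increase tearing.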